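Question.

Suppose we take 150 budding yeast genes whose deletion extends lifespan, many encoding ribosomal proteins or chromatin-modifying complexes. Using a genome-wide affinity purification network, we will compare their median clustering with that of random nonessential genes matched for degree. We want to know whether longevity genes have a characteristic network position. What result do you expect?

Model answer. The list is drawn disproportionately from certain categories, and the score may depend on category. A group stocked with naturally high scorers will then seem to possess whatever the score is supposed to reveal. Perception experiments have this difficulty: one rule for sorting barely visible items can beat another, probably because it puts the hardest items to see together, turning a failure to see into a clue.

Here, subunits of complexes have partners that also associate with each other. I therefore expect higher clustering, which could be credited to longevity even if subunits with no lifespan effect score just as highly. That explanation is known for human disease genes, but needs testing for this yeast list.

Genes sharing a phenotype concentrate in functions with their own topology, and genome-wide screening and degree matching both leave this uncontrolled. I would build 1,000 sets of annotated nonessential genes without known longevity effects, matched across several dozen process terms. As one gene contributes to several terms, each set should start randomly and undergo swaps, retained only when the summed squared mismatch falls. If functional composition explains the excess, it should disappear against these sets.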